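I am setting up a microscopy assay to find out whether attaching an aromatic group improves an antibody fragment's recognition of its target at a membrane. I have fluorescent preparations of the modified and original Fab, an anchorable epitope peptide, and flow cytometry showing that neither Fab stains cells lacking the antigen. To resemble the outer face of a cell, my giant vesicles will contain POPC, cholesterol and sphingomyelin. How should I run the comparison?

A quick comparison could credit the modification with better recognition when it is really binding lipid. Aromatic conjugates can stick to bare vesicles despite clean results on cells, probably because cells have a hydrated carbohydrate coat. Cholesterol and phosphatidylethanolamine make this worse, apparently because their small headgroups expose hydrophobic sites. Keep your realistic lipids, but give them a polymer coat.

1. For x mol% DSPE-PEG2000, use 0.4(100−x) mol% each of POPC and cholesterol and 0.2(100−x) mol% sphingomyelin. At the default of 3%, that gives 38.8%, 38.8% and 19.4%. Replace a little POPC with lipid dye.

2. Establish the coating level before adding any epitope, as everything else depends on it. Prepare peptide-free batches spanning 0–5 mol% PEG-lipid and add each Fab at its working concentration, for example 250 nM for 15 minutes.

3. Divide equatorial membrane intensity by background for at least 20 vesicles per condition. A value of 1 indicates no detectable binding. Adopt the lowest PEG level that brings the conjugate down to the original Fab's reading. Expect around 2–3 mol% with high cholesterol and 5 mol% in POPC, and titrate each mixture separately.

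4. Add anchored peptide to the lipids in organic solvent, starting at one per 250 lipids, and electroform.

5. Test both Fabs on coated vesicles bearing no peptide, the epitope, or a mutant with critical residues replaced by alanine. Only the intact epitope should give signal. Compare this pattern with antigen-positive and antigen-negative cells.

6. Include coated POPC vesicles with epitope as a positive control. The original Fab may bind these yet miss a membrane-proximal epitope in the thicker, stiffer mixture, so darkness there need not mean failed reconstitution.

These amounts come from one Fab with two modifications, so trust your own titration. Matching cellular specificity neither proves the carbohydrate explanation nor guarantees equal affinities.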